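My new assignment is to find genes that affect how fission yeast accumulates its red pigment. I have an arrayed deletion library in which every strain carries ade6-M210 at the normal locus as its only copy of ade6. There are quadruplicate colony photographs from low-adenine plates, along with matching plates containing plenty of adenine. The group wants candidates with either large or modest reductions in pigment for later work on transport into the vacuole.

My first thought is to rank by colour, so I should consider whether that could mislead me. It can when colour stands in for silencing of an ade6+ reporter. Intermediate pinks are then a poor source of silencing genes, possibly because many deletions affect pigmentation itself, and growth without adenine gives a better shortlist.

Here the only ade6 allele is defective. There is no silenced working copy to switch on, so adenine-free plates would leave essentially everything unable to grow. Pigmentation is also the very trait I have been asked to study. I will rank by colour as usual.

1. I will check that lighting, exposure and colony age are comparable across the photographs, and look for edge effects.
2. I will use the adenine-rich plates to flag sick strains, since a tiny or slow colony may look pale simply because it has had less opportunity to accumulate pigment.
3. I will score redness on low adenine relative to typical colonies on the same plate, then take the median of the four replicates.
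4. I will shortlist white strains and consistently pink ones that fall outside ordinary plate variation. The pinks belong on the list because modest reductions are part of the question.
5. I will restreak those candidates beside the parent on a single batch of low-adenine medium and compare colonies of similar size.
6. I will verify each deletion by PCR and check that paleness follows the deletion marker through a cross.

When interpreting the list, I need to mark genes acting earlier in purine synthesis. Losing them can remove the pigment precursor without affecting vacuolar transport, so they are real pigment mutants but less useful for the next project. The remaining confirmed strains can go on to microscopy, where I can examine their vacuoles and see where the pigment ends up.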